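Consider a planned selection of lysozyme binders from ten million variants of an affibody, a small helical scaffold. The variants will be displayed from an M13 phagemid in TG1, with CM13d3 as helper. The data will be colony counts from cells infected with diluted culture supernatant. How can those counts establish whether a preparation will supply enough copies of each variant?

Each colony arises when a particle delivers its phagemid's resistance marker to a cell. The titer T is therefore the colony count divided by the volume of undiluted supernatant represented on the plate. A panning volume V, shared among N clones, supplies T × V / N copies each on average.

Substituting the parent's titer for T assumes that parent and library produce equally well. For RECK CC4, they do not: superinfection with CM13d3 leaves the library several logs lower, and copies per clone fall by the same factor. Whether affibodies behave likewise is not established, so measure both titers from small duplicate cultures superinfected side by side.

If they are similar and T × V / N gives ample coverage, keep superinfection. If the library is logs lower, first try electroporating it into DH5alpha already carrying CM13d3, which rescues CC4. That adds a sampling step, in which M transformants retain a fraction 1 − exp(−M/N) of equally abundant clones. Keeping 95% requires about 3N, so switch if the titer recovers and you obtain thirty million transformants.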